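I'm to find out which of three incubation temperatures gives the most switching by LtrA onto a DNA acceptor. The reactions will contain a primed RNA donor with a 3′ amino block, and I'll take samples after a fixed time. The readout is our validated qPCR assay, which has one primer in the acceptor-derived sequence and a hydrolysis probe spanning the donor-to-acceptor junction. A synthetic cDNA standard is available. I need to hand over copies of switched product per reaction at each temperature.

Most people would start by running a standard curve and converting Cq values into copies, and I think that is correct here.

I do remember the trouble with reading this reaction from a gel. LtrA can switch onto another donor even though the donor is blocked, and the resulting cDNA can migrate near the intended product. A length measurement then needs a lane without acceptor, followed by sequencing or an upper bound if that lane has appreciable signal.

My signal, however, requires acceptor sequence joined to donor sequence. A cDNA copied from two donors has neither the acceptor primer site nor the junction that the probe recognizes, so it won't be counted, whatever its length. I can follow the normal procedure.

First, I'll divide one master mix into three independent reactions per temperature and start them with equal amounts of enzyme. I'll include a reaction without enzyme to check that the input oligos give no signal by themselves.

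Second, I'll stop every reaction after the same interval, inactivate the enzyme and dilute all samples equally, far enough that the reaction salt won't inhibit PCR.

Third, I'll make a tenfold dilution series of the synthetic cDNA that brackets my samples. It will go on the same plate as the samples and a water control, with replicate wells for each.

Fourth, I'll fit Cq = m × log10(copies) + b to the standards. I'll check that the line is straight, that its slope is near −3.3 and that the negative controls are clean.

Fifth, I'll calculate copies per well as 10^((Cq − b)/m), then multiply by the dilution factor and by the reaction volume divided by the volume added to the well.

I'll report the mean and spread at each temperature as switching to the acceptor, and recommend the temperature with the highest yield if its lead exceeds the replicate variation.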